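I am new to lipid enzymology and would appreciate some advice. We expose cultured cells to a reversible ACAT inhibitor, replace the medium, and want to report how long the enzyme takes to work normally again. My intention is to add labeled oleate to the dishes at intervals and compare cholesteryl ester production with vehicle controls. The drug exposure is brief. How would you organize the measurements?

Measure the enzyme in extracts. Even five minutes of inhibition lets cholesterol build up near ACAT, and intact cells then overshoot vehicle after washout, making recovery look faster than it is.

Harvest both groups before washing and at each interval, using CHAPS lysis buffer. Reconstitute one volume of lysate in ten volumes of mixed micelles (9.3 mM taurocholate, 11.1 mM phosphatidylcholine, 1.8 mm cholesterol) so that substrate is equally abundant everywhere. Add labeled oleoyl-CoA and compare protein-normalized ester formation between groups. Prior inhibition can persist through detergent and dilution, but test this for your compound using the prewash harvest.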